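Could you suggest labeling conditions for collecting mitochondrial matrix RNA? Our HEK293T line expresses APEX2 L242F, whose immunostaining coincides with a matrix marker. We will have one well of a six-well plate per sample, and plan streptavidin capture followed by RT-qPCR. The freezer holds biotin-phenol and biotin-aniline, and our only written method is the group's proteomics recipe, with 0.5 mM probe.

A mistargeted enzyme would be most people's first concern, but your staining answers that. I would look harder at the recipe, which was written to catch one kind of molecule and would now be asked to catch another.

A dose that suffices for its original target can leave a different one mostly untagged. The method still gives some signal, so the shortfall is easily accepted as normal. Your 0.5 mM was chosen for protein, and with RNA it limits recovery. From a single well, scarce transcripts could drop below detection and be scored as absent.

Use 5 mM biotin-aniline, which recovers more RNA with no evident loss of spatial specificity. The choice of bottle matters, because 5 mM biotin-phenol brings substantially more off-target RNA with it. Incubate for 30 minutes at 37°C, add 1 mM hydrogen peroxide for 10 seconds, and quench three times with 10 mM ascorbate, 10 mM azide and 5 mM Trolox. Extract immediately, treat with DNase and capture. On your first run, include a well at 0.5 mM, and keep the higher dose if recovery of a mitochondrial transcript rises while its ratio to nuclear XIST recovery holds.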